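High hydrogenase activity might persuade a hasty reader that purified formate hydrogenlyase is complete. Yet this bacterial enzyme complex, prepared without oxygen, stays active while losing nearly all of one loosely attached subunit. Hydrogen in the chamber possibly weakens the attachment.

Ribosomes offer a second example. Splitting them with EDTA leaves their RNA intact but frees certain proteins, so sound RNA does not guarantee a whole subunit. In each case, the feature that withstands handling cannot certify those that are more delicate.

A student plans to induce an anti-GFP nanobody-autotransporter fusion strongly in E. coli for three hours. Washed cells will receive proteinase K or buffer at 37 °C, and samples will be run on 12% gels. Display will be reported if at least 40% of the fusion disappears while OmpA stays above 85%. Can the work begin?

OmpA corresponds to the activity and the RNA, and the delicate material is protein in the periplasm. If the fusion destabilises the envelope, protease could consume it there, and both criteria would be met by cells displaying nothing.

The rule needs changing first. With a difficult fusion, about nine tenths of OmpA can survive, possibly through anchoring, while nearly half of soluble periplasmic SurA is destroyed. The student should blot SurA in the same samples and divide treated by mock signal for each protein. Similar fractions mean that exposure was not demonstrated. A clearly lower fusion fraction supports display, which surface staining should then confirm.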